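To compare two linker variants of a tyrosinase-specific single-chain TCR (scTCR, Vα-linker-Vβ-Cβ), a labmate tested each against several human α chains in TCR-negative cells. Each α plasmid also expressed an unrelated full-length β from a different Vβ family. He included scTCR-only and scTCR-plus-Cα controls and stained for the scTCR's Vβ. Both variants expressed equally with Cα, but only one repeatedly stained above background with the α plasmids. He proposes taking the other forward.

His reading is sound. Rescue by an α chain misleads when that α has no alternative partner, because nearly any lone α can carry a three-domain scTCR to the surface. His plasmids supplied a full-length β alongside every α, so the staining already represents pairing that survived competition. There is no reason to discount it or repeat the screen.

The readout is also appropriate. Those β chains belong to another Vβ family and do not contribute to the stain, and the test wells contained no separate Cα to produce correctly assembled scTCR. Equal expression in the Cα controls shows that the quieter variant is not simply poorly made.

He should subtract the scTCR-only background, express each signal relative to the background-subtracted Cα control, and report the replicate spread, since there is no established cutoff. The quieter variant can then go on to the normal checks of antigen binding, Vα replacement and function, including work in primary T cells. His result supports that choice between linkers, although it does not establish clinical safety.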